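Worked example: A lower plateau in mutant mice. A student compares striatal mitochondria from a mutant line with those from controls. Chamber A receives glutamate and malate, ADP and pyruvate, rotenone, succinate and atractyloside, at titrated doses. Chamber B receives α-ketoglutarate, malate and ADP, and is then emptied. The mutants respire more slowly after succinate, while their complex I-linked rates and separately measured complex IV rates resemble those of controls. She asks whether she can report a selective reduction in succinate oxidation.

Data of this kind come from successive additions to one suspension. The first substrates supply NADH to complex I, rotenone closes that route, and succinate then delivers electrons through complex II. Nothing is washed out, so each plateau is recorded in the presence of everything added earlier.

This matters when α-ketoglutarate precedes succinate in the same chamber. It can depress the later rate in spite of rotenone and obscure differences between groups, probably by favouring production of the inhibitor oxaloacetate through aspartate aminotransferase. Here, however, α-ketoglutarate was added only to chamber B. Every succinate measurement came from chamber A, where glutamate favours oxaloacetate removal. The student's plateaus can be read at face value, and the standard analysis applies.

First, she measures the stable oxygen consumption in chamber A before rotenone, after succinate and after atractyloside. She corrects for background and expresses each rate per milligram of protein.

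Second, she compares these absolute rates between genotypes, treating independent preparations as replicates and giving confidence intervals. She also divides the phosphorylating succinate rate by the rate after atractyloside. An unchanged ratio would not contradict a deficit, because both terms may decline together.

Third, she divides the complex I-linked rate by the complex II-linked rate for each preparation. A selective defect raises this quotient while leaving complex I-linked and complex IV respiration unchanged, which is the pattern her observations suggest.

Fourth, as routine confirmation, she checks the finding in another glutamate-containing sequence, for example with succinate given before rotenone.

Provided that these comparisons hold, she can report a selective reduction in succinate-supported respiration, with no correction to her measurements. Chamber B is reported on its own as α-ketoglutarate-supported respiration. The further claim that succinate dehydrogenase itself is defective would require an enzyme assay.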